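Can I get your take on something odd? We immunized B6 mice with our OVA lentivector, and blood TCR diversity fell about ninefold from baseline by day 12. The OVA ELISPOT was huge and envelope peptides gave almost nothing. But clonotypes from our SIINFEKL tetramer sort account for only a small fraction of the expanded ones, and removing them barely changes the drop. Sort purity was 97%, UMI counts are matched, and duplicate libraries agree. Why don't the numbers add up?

My best bet is that much of the drop is a response to the vector preparation. An empty lentivector can reduce blood TCR diversity about as much as one encoding antigen. Diversity reflects every expansion, while ELISPOT counts only cells making one cytokine against the peptides supplied, and envelope peptides don't test Gag, Pol, a reporter, or serum and producer cell proteins. Better vector purification reduces that carryover. Matched UMIs and agreeing duplicates make library noise unlikely.

The deciding experiment is a group given vector without OVA, matched for production, dose and route, and sequenced at baseline and day 12 at equal depth. Compare each mouse's log10(diversity after/diversity before) between groups. Only the excess drop supports an OVA effect, though clones above 1% and V/J usage may separate the groups better. Add buffer-only mice for handling and time effects. Until then, report the drop without attributing it to OVA. Your ELISPOT still shows an OVA response.

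Your sort may also miss part of that response, since 97% purity says little about what you left behind. Recently stimulated effectors can downregulate their TCR, and a tight gate loses dim cells. Try 50 nM dasatinib for 30 minutes at 37°C, then a PE tetramer before anti-CD8. Include blasts in the scatter gate. Other OVA epitopes, including CD4 ones, need an activation-based sort.

Before using more mice, look up your top 20 expanded clonotypes in the unfiltered sort data from the same animal. Clonotypes are largely private, so matching across mice will miss most. Compare their summed matched frequency with the tetramer-positive percentage of all blood T cells. If flow gives 25% and sequencing gives 2%, suspect clonotype recovery or matching. Also renormalize and downsample again after subtraction.

To find the targets, run a five to six hour intracellular cytokine assay on day 12 cells, comparing the tetramer peptide, an OVA pool lacking that epitope, Gag/Pol and any reporter peptides, and medium alone. Test whole empty vector too, overnight to allow processing. Stain an unstimulated aliquot with tetramer. Many more peptide responders than tetramer-positive cells indicates missed staining, while responses to the other stimuli reveal additional targets. Then sort and sequence CD137-positive CD8 cells after overnight stimulation to assign the clones.

If they remain unexplained, sequence activated tetramer-negative cells. Take absolute blood counts too, since losing naive cells exaggerates apparent expansion.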